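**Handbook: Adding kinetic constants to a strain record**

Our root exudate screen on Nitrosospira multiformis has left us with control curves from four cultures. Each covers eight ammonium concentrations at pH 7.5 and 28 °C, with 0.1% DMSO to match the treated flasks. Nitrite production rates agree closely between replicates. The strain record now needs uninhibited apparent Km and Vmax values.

Copying the control fits into the record could understate both constants by roughly 10% to a third. This much DMSO can depress them without slowing growth, and N. multiformis appears more vulnerable than Nitrosomonas europaea. Laboratories disagree about the effect, so measure it in our strain.

1. Mark the existing values as solvent-specific and probably low, because close replicates can share a bias.
2. Wash four independent cultures and split each between solvent-free medium and 0.1% DMSO, so that each provides its own reference.
3. Run both series to saturation at identical pH and temperature, since rates at low ammonium barely change.
4. Fit v = Vmax × S/(Km + S) to each series, with S as total ammonium. Compare Km and Vmax individually, because their quotient can stay constant.
5. Take natural logs of the paired DMSO-to-solvent-free ratios and calculate exp(mean ± 3.18 × SD/2). Accept the screen controls only if both 95% intervals fall inside a preset tolerance, as nonsignificance does not show equivalence.
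6. Enter solvent-free means with confidence intervals. Record solvent bias separately, since those intervals describe only precision.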